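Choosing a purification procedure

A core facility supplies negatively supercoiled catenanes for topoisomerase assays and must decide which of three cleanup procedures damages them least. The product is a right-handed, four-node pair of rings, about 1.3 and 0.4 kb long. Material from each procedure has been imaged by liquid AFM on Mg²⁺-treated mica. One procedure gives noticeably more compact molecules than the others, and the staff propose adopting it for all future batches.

That choice could select the procedure that nicks the most DNA. Adsorption with Mg²⁺ erases most plectonemic crossings, so intact molecules can lie open. Meanwhile, right-handed interlinking can fold a nicked ring into a positive loop, which negative supercoiling resists.

Before ranking procedures, image known supercoiled and nicked catenanes in the same buffer. Measure their clustered fractions, S and N, keeping untraceable molecules in the totals. For a batch with clustered fraction C, estimate the nicked share as (C − S)/(N − S). Prefer the lowest share, and confirm it by electrophoresis, since this behavior has been tested only narrowly.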